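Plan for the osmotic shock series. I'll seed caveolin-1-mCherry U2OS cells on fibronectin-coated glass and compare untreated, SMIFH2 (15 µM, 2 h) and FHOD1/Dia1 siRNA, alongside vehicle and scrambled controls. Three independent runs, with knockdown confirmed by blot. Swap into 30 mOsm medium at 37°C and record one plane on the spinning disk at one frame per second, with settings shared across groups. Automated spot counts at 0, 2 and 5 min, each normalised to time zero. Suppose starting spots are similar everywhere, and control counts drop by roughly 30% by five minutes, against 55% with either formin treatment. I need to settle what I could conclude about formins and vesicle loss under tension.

Five minutes gives you about 300 exposures, or roughly 30 to 60 seconds of illumination at typical settings, so some mCherry bleaching is plausible and could contribute to the control's 30% loss. To explain the gap, though, treated spots would have to bleach faster or start nearer the threshold. Retaining 45% rather than 70% requires more than twice the loss rate. With shared settings and similar starting spots, that is unlikely. An isotonic medium swap imaged identically will measure this background.

Swelling can also carry spots out of an optical section roughly a micrometre thick. On simple dilution, treated cells would need to expand vertically about 1.5 times as much as controls. Yet the osmotic drive is initially around 700 kPa, against roughly a kilopascal or less of cortical resistance, so weakening actin should do little to the initial water entry. Shape changes could contribute, but a plane near the adherent surface limits them, and before-and-after stacks would check this.

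SMIFH2 also inhibits myosins, so it would be weak evidence alone. The matching result from confirmed FHOD1/Dia1 knockdown makes an unrelated drug effect an unlikely explanation.

You could reasonably conclude that formins help preserve caveolin-1 spots during acute hypo-osmotic stress, since disrupting them raises five-minute loss from about 30% to 55%. The comparison is firmer than either absolute percentage. It fits greater tension-driven flattening or disassembly, although counts alone don't establish what happens to each vesicle, or whether formins act directly on caveolae or through the surrounding actin.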